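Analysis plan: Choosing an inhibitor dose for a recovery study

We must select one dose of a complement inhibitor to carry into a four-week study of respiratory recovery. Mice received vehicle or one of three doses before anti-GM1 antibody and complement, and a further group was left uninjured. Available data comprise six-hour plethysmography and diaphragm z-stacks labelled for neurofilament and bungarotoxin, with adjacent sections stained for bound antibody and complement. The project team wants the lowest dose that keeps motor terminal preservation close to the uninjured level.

Dose selection will rest on the percentage of terminals with continuous branching. Broken neurofilament can remain stainable six hours after this injury. Counting positive endplates could therefore make every arm look protected, flatten the dose response and send an ineffective dose forward.

1. Because this behaviour is not widely documented, we will examine pilot injured and uninjured tissue first. Scoring criteria and the acceptable shortfall from uninjured values will be fixed before unblinding.
2. A masked reader will sample at least 100 endplates per animal on bungarotoxin alone, then inspect neurofilament through each stack. Terminals will be recorded as normal (continuous branches), fragmented (disconnected pieces, regardless of brightness) or absent (background only).
3. Each animal will contribute one value, 100 × normal / all scored terminals. Fragmented terminals will enter only the denominator, and all categories will be tabulated.
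4. We will advance the lowest dose that outperforms vehicle and meets the preset margin, after checking for comparable antibody binding and consistency with complement deposition and breathing.

Whether early fragmentation leads to lasting denervation remains a question for the recovery study.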